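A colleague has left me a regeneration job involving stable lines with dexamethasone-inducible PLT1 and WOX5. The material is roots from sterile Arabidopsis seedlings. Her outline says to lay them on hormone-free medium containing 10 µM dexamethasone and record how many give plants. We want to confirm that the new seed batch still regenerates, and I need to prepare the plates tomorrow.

Regeneration counts in this system arise when dexamethasone activates PLT1 and WOX5, some cells change fate, and the resulting structures continue into plants. The final number depends on both initiation and later development.

Those two can come apart. In stable tomato lines, leaf explants on 10 µM dexamethasone medium become covered with structures that stay globular, which is the reason for inducing a small patch with an alginate bead. But my explants are Arabidopsis roots, and these regenerate with that concentration throughout the medium. There is no reason to make beads here, and I will follow her outline.

First, I will prepare hormone-free Murashige and Skoog medium and add dexamethasone to 10 µM after it has been autoclaved and has cooled enough to pour. Control plates will get the same volume of solvent alone.

Second, I will cut comparable root pieces under sterile conditions and divide each line between the two media, making sure the tissue touches the surface. I will write down the starting number on every plate and keep all plates under the same growth conditions.

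Third, I need to fix the exposure. Continuous induction works, and so does a pulse of five to seven days followed by transfer to plain medium. Continuous exposure matches the outline and saves a transfer, so I will use it throughout.

Fourth, I will inspect the roots weekly, note any contamination and move developed regenerants to inducer-free medium to grow on.

Finally, I will report the fraction of explants that regenerate and the number of rooted plants per explant, alongside the solvent controls. Early swellings will not count as plants. If the induced roots do nothing, I will check the dexamethasone stock and the seed genotype first. Tomorrow I only need to pour the two sets of plates.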